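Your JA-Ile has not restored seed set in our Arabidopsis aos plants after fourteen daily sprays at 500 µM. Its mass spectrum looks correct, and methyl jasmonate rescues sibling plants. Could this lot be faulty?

It could be, but even good JA-Ile can be expected to give little or no seed when sprayed on aos. It is charged and nonvolatile, so it probably fails to reach the anthers inside closed buds. Your methyl jasmonate control shows only that the plants can respond.

1. Delivery is my first suspect. Dipping or raising the dose is unlikely to help, and finding JA-Ile or its metabolites in whole flowers won't show that it reached the anthers. You could try placing fresh 500 µM JA-Ile with 0.05% Tween 20 inside buds, alongside vehicle and methyl jasmonate controls, though this is unproven. Mark the stems, since only buds around stage 12 respond, and look for pollen in two to three days and elongating siliques within a week.

2. The lot may contain little active isomer. (+)-7-iso-JA-Ile readily epimerizes to the much less active (-)-JA-Ile, and a mass spectrum cannot distinguish them. Request the isomer ratio for your lot number, or check it by LC against a standard.

3. Your solution may have precipitated or deteriorated. Make a fresh ethanol stock, store aliquots at -20 °C, avoid heat and alkali, and check that it stays clear on dilution.

The quickest test of the lot is to submerge aos seedlings in 50 µM JA-Ile for an hour and measure JAZ10 induction against vehicle, methyl jasmonate and ideally a second lot. Strong induction points to delivery. If only the second lot works, you have good grounds for a replacement. Meanwhile, keep the line going with methyl jasmonate, well away from the test plants because its vapor can rescue them.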